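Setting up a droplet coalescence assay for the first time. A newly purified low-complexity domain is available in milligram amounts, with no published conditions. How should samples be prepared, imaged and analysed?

Find conditions that give 2 to 10 µm droplets, then film spontaneous fusions on passivated glass and measure how quickly they round up.

1. Keep a concentrated stock in whatever holds it soluble, using denaturant if necessary. Spin before use and keep carryover and final pH constant.
2. Screen 10 to 300 µM protein in roughly twofold steps against 50, 150 and 500 mM NaCl in 20 mM HEPES, pH 7.4. If no droplets appear under the microscope, try cooling, a pH nearer the pI, then 5 to 10% PEG.
3. Start at two to three times the threshold concentration and adjust by droplet size and how often contacts merge, since the cloudiest sample may not fuse. Some sticky domains fuse only in a narrow window and stall as tiny droplets above it. If you see that, dilute with the same buffer and watch for several minutes. Use sealed wells coated with PEG-silane or Pluronic F-127. Sticking to glass distorts the kinetics.
4. Image just above the surface by brightfield or DIC at 60x or 100x, starting near 100 frames per second and slowing if appropriate. Fix temperature and sample age, and start promptly, because fusions are frequent while droplets settle.
5. Collect at least 20 isolated fusions between similarly sized droplets, across three independent samples. Fit each aspect ratio to an exponential decay towards one.
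6. Plot relaxation time against final radius. The slope estimates viscosity divided by surface tension; separating them needs another measurement, such as bead microrheology.

Repeat after an hour to detect ageing, counting stalled fusions too. If fusion is too fast or wetting persists, optical tweezers are the better method.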